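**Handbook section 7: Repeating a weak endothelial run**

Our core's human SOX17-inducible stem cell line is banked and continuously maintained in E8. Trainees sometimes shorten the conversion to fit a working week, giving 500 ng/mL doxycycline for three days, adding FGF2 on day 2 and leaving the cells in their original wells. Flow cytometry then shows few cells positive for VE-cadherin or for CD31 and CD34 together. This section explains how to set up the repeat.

1. Start again from the same stock. Low purity can arise when cells have been expanded in an albumin-containing medium such as mTeSR1, which calls for several passages in albumin-free E8 before induction. Our line already lives in E8, so go straight to correcting the induction.
2. On day 0, change to Advanced DMEM/F12 with GlutaMAX, ascorbic acid and at least 500 ng/mL doxycycline. Continue for at least four to five days, because shorter exposure reduces conversion.
3. On day 2, dissociate the cells and replate them at lower density. This is the most important repair, because briefly induced cells left in their original wells convert very poorly.
4. Give 25–50 ng/mL FGF2 from day 2 until harvest, because SOX17 alone produces little CD31.
5. Keep control wells lacking doxycycline or FGF2, so that you can see whether each reagent is working.
6. Measure CD31/CD34 co-staining and VE-cadherin on days 5–8, and choose the harvest day from the results. CD31 is essential because the other markers can appear before conversion is complete.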